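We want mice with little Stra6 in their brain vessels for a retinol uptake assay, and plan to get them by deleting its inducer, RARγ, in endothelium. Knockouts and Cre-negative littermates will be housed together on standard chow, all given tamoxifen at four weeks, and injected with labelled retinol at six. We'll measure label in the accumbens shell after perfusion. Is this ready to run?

Tamoxifen's own effects on uptake needn't hold you up, since both groups receive it. What concerns me is that you treat the weeks before the intervention as neutral waiting time. Organisms acquire states during such periods and keep them afterwards. Yeast held longer in slow continuous culture, for unknown reasons, can need more sugar just to stay alive after a shift to near-zero growth.

Your mice will wait on chow rich in vitamin A, which induces Stra6 while RARγ is still present. Much of that expression survives deletion for weeks, probably as protein already made. Normal uptake could then persuade you that vascular Stra6 is unnecessary, when you had never removed it.

Delete the receptor before the target is induced. Put dams on vitamin A-free food at embryonic day 14 and wean onto it, monitoring growth. At four weeks, inject 2 mg tamoxifen daily for three days. At five, give both genotypes 14,000 IU/kg vitamin A, which restores control expression within a week. Confirm the difference by staining at six weeks before interpreting uptake.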